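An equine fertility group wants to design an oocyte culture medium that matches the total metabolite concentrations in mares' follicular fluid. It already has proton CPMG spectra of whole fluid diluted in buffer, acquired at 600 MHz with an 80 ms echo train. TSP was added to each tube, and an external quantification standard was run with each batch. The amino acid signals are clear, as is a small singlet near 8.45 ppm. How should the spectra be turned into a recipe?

Follicular fluid is rich in albumin, so a recipe copied from the integrals would probably contain too little of whatever binds to it. The remedy follows from how that signal is lost.

1. Suppose a fraction p of a metabolite is bound and exchanges rapidly. Its transverse relaxation rate rises by roughly ΔR = p × (bound rate − free rate). Over an echo train of length t, its area shrinks by an additional factor of exp(−ΔR × t).

2. The same increase broadens the line by ΔR/π. Loss and broadening thus rise together, and p need not be known. This idealized argument explains the relationship, but take the working coefficients from empirical calibration, which gives a steeper slope.

3. Calculate visible concentrations from the external standard, including dilution. TSP cannot serve because it also binds albumin.

4. Establish the unbound widths by running well-shimmed, protein-free standards containing formate. Match the original buffer, temperature and apodization. In standards and samples alike, deconvolve one resolved line per metabolite and record its full width at half maximum in Hz.

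5. Remove the contribution of shimming, which affects all lines. Formate, the singlet near 8.45 ppm, does not bind protein, so S = sample formate width − standard formate width. The binding contribution is W = sample metabolite width − standard metabolite width − S. A clearly negative W points to a bad fit or reference.

6. For every metabolite in every mare, calculate Total = Visible × (0.567 × W + 0.9984), which applies at this field and echo time. Widths of 2.00 and 1.10 Hz with S = 0.20 Hz would give W = 0.70 Hz, turning 150 µM into about 209 µM. A separate T₂ correction would duplicate this one, while incomplete T₁ recovery stays uncorrected.

Both this fluid and the use of endogenous formate are untested extensions, so check some methanol-extracted aliquots before fixing the recipe. Corrections below about 10% may not help, branched-chain amino acids may remain low, and a vanished tryptophan peak cannot be recovered. Record the targets as linewidth-corrected estimates.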